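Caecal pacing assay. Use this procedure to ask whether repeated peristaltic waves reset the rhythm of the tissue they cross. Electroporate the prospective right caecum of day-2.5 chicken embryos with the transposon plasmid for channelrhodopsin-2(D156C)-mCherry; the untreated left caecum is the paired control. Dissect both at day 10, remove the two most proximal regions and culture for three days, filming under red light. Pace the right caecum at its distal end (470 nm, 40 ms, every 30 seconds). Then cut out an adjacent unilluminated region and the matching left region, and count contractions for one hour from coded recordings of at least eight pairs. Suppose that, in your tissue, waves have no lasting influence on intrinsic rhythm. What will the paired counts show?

A wrong answer here would be a consistent right-left difference credited to the waves. Working backwards, the paired control cannot separate pacing from electroporation and channel expression, since only the right caecum receives any of them.

For electroporation to be responsible, it would have to leave a lasting change in pacemaker frequency some ten days later, after extensive growth and differentiation. Serious early damage would more probably show as a stunted or malformed caecum than as an altered rhythm in a normal one. Expression could matter if the channel leaked enough current to depolarise the muscle network, but channelrhodopsin conducts very little in darkness, and mosaic expression spreads any leak over coupled, non-expressing cells. Neither effect is excluded, but neither is likely to shift the counts substantially.

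The other unseen step is unintended illumination. The D156C variant is very light-sensitive and closes slowly, so scattered blue light or a dissecting lamp could activate it in the supposedly unilluminated region. However, it closes over roughly a minute or a few minutes, the test piece is separated from the paced end, and red filming light barely excites it. Any residual current should therefore affect only the start of an hour's count, provided the final cut is also made under red light.

Cutting can itself alter rhythm, but both pieces receive matching cuts and come from the same axial level after the same time in culture.

The paired counts should therefore be about equal, with scatter between pairs but no consistent excess on the right. Once isolated, the previously paced tissue should return to its own frequency rather than retain the imposed 120 contractions per hour. If a persistent difference did appear, electroporated but unpaced caeca would be a sensible confirmation of its cause.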